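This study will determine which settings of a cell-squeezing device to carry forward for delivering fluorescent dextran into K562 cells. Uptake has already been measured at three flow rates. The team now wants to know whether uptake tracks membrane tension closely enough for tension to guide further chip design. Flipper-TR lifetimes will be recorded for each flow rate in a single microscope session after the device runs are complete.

A hasty correlation using live samples could dismiss tension as irrelevant, because cells awaiting the microscope may recover within minutes. Any remaining ranking could simply reflect run order.

We will therefore stain live cells with 1 µM probe for 40 minutes at 37 °C and fix them at a matched delay, within about a minute of squeezing. Lifetime increases can survive this step. All groups, including untreated and ten-minute recovery aliquots, will receive 4% paraformaldehyde for 15 minutes at room temperature and two rinses, with equal delays before imaging.

Since support for fixed measurements is limited, each batch must show longer lifetimes in cells fixed while swollen in half-strength PBS than in identically fixed isotonic cells. Failing batches will be repeated with earlier fixation and will not count as negative evidence.

Equatorial membrane decays will be fitted with two exponentials, retaining the component with most photons. Uptake will then be compared with each setting's lifetime shift from fixed untreated cells. Shifts will be described as consistent with altered tension, and no absolute tension will be calculated.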